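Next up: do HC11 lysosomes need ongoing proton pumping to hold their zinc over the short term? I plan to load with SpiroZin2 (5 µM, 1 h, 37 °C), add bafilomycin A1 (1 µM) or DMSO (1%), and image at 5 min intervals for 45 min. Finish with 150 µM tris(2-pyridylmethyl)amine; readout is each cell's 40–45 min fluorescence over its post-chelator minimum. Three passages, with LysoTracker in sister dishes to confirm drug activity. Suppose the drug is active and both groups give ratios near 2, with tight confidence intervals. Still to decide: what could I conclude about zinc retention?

A lysosome in this experiment spends an hour accumulating dye while acidic. Bafilomycin at 1 µM then stops its pump within minutes, and protons leak out, so by 40–45 minutes it should have spent much of the recording with a weakened gradient. Any zinc that escapes meets cytosolic buffers and is diluted, so rapid leakage should dim the puncta. Both groups experience the same imaging and solvent exposure.

The dye also experiences the rising pH, which could alter its brightness or retention. To conceal zinc loss, however, that change would have to increase the ratio by almost exactly the amount that the loss reduced it. SpiroZin2 is designed to be largely insensitive to pH across the acidic to near-neutral range, and each cell's chelated minimum cancels changes that scale both readings equally. Close compensation is unlikely, especially if the time courses also overlap.

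A second concern is whether the probe could register a fall. The membrane-permeant chelator halves the signal in both groups, showing that responsive, zinc-bound dye is still present at the end. Emptying that pool beforehand would have brought the ratio towards 1, and losing half of the zinc-dependent signal would have given roughly 1.5, both readily distinguishable from 2. A high-affinity probe near saturation could understate a partial loss, so the confidence intervals constrain the signal more directly than the amount of zinc.

The supported conclusion is that HC11 lysosomes retain their SpiroZin2-detectable labile zinc for about 45 minutes after proton pumping is inhibited, with no detectable loss relative to vehicle. Ongoing pumping is therefore not needed to hold that pool over this interval. The result does not address total lysosomal zinc, the need for a proton gradient during uptake, or retention over hours.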